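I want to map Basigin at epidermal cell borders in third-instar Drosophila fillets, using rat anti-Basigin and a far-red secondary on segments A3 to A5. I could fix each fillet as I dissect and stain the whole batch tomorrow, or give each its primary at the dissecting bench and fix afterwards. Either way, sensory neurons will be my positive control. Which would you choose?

Your first schedule alters the specimen before detection, then lets one cell type vouch for another. Whenever a binding site gets covered or changed, plentiful protein looks scarce, and this can depend on its surroundings. Small antibodies that grip the purified blood protein C1r can nearly miss it in serum, probably because its partners cover their footholds.

Your neurons resemble the purified protein: they show that the antibody works somewhere. Fixing first leaves them and the neuromuscular junctions stained but epidermal Basigin undetectable, so your map would be falsely empty. Fixation may hide the epitope, though nobody knows the cause.

Take the second route. Give each unfixed fillet 15 minutes at room temperature in primary, starting at 1:100 in saline without detergent. After three 3-minute PBS rinses, fix for 18 minutes in 4% paraformaldehyde. From there on use Tween-20, initially 0.3%, instead of Triton X-100. The rat antibody is reported to need that swap, but it won't recover the epidermis without the live incubation.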